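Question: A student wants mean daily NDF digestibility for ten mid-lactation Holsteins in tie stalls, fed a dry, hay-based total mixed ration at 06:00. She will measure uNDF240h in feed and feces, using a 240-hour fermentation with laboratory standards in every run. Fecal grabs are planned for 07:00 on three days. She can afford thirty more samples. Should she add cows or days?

Model answer: Drift between fermentation runs might seem to have first claim on the money, but her standards already monitor it.

Both options multiply observations at an unchanged hour. Replication reduces random scatter, but when the quantity has a daily cycle, the displacement belonging to that hour survives intact.

Her hour comes just after feeding, when fecal marker is low, probably as a result of uneven digesta transit. Either purchase would give a narrower confidence interval around a value that is likely one to three points too small.

She should spend the money on timing. Under once-daily morning feeding of a dry ration, uNDF240h and calculated digestibility tend to sit in a trough at 0–4 hours and near a peak at 12. She should replace 07:00 with collections at 18:00 and the next 06:00 delivery, for three days, and average each pair. That uses all sixty samples and should better approximate the daily mean. If she prefers more cows, she should sample every cow at 14:00, eight hours after feeding.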